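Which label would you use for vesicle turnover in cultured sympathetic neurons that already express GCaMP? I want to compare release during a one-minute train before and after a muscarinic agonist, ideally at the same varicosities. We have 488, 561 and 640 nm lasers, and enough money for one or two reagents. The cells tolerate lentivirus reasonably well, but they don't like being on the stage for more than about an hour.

I'd use a lentiviral red pH reporter such as synaptophysin-pHmScarlet, excited at 561 nm. It separates from GCaMP and resets after each train, so you can compare the same varicosities without reloading dye.

1. Transduce seven to ten days ahead, and check that ammonium chloride brightens the puncta.
2. Image at 1 to 2 Hz with low power, alternating 488 and 561 nm. Include 100 µM hexamethonium to block nicotinic transmission.
3. Give two control trains at 10 Hz for one minute, with five to ten minutes of recovery after each.
4. Apply the agonist, for example 10 µM oxotremorine-M, for two to three minutes and repeat the train.
5. Finish with 50 mM ammonium chloride to normalize to the total pool. The whole run takes about 40 minutes.

Run vehicle controls for rundown, and confirm that 1 µM atropine blocks the effect. The signal reflects exocytosis minus retrieval and reacidification, so compare initial slopes as well as peaks. Strong trains can overcome presynaptic inhibition, so try 2 to 5 Hz if the effect is small.

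If expression is too dim, buy a CypHer5E-labelled antibody against the synaptotagmin-1 luminal domain. It loads in the incubator, excites at 640 nm and dims on exocytosis, but bleaches readily. FM4-64 is cheaper, although two loading and washing rounds would strain your hour.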